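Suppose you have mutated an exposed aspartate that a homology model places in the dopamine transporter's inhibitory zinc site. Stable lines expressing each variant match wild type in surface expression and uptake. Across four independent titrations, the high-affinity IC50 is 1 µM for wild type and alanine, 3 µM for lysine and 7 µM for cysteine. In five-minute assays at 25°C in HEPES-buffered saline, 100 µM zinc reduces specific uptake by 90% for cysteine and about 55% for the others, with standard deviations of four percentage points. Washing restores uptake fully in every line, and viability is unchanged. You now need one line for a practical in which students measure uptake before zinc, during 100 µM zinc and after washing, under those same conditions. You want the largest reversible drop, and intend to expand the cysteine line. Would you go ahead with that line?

The cysteine line has the highest IC50, seven times that of wild type, and I am choosing it for the strongest response. Those facts are compatible, because the IC50 tells me how much zinc gives half of a site's effect, while leaving open how large that effect is. With simple binding, 100 µM zinc would produce about 93% of the high-affinity effect in the cysteine line and 99% in wild type. Both are near saturation, so the weaker potency costs little, and a modest pipetting error would barely shift either figure.

What my students will see is the depth of inhibition, which I have measured at the concentration they will use. It is 90% against about 55%, a gap of 35 percentage points with standard deviations of four. Scatter cannot plausibly explain that. Nor is it a large fraction of a feeble signal, since this line matches wild type in both surface expression and uptake.

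Could the extra drop be damage? An exposed cysteine can oxidise, and zinc can harm cells, but lasting modification or cell death would leave uptake depressed after washing. Uptake returns fully and viability is unchanged. Longer exposures or a medium that binds zinc might give different results, but the practical uses the same five minutes, the same 25°C and the same HEPES-buffered saline as my measurements.

I am much less sure why cysteine deepens the inhibition. Alanine changes nothing, which argues against the aspartate being an essential zinc ligand, and the new thiol may create a different coordination arrangement, though results differ between labs on whether such substitutions alter inhibition at a position that does not normally contact zinc. A homology model cannot settle that. However, the students are measuring a fall and a recovery, and those will be the same whichever explanation is right.

I would expand the cysteine line and run the practical as planned. Class data will probably be noisier than mine, but I am confident that this line will give the largest reversible drop of the four, with uptake falling to roughly a tenth and returning after the wash.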